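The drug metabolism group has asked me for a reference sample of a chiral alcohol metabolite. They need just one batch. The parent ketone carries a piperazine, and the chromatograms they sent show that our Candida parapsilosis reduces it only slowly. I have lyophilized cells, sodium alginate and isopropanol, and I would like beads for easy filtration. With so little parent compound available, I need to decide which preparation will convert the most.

I should gel the beads with zinc first and keep calcium as the comparison. Habit would have me use calcium alone, but fresh zinc beads of this yeast can take a reluctant ketone much further, sometimes by tens of percentage points. They wear out sooner over repeated cycles, which costs me nothing on a single order.

Does toxicity matter? Perhaps very little. The yeast's carbonyl reductase is a zinc enzyme that can regenerate its own NADH from isopropanol, so I may not need living cells. Zinc might support that enzyme or change the gel's permeability, but neither explanation has been tested. The piperazine is no reason to avoid zinc, and neither is the long cure, since the benefit can persist with both.

Here is my bench plan.

1. I will dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool.
2. I will add 4 g lyophilized cells in 20 mL water and stir for an hour.
3. I will drip half into chilled 2% w/v zinc chloride and half into chilled 2% w/v calcium chloride, aiming for 1.5–2 mm beads.
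4. Both lots will cure for 12 hours and get three washes in 50 mM Tris at pH 7.5.
5. I will shake small portions at 30 °C, using 0.3 g beads per mL of 25 mM Tris at pH 7.0, with 10 mM ketone and 4% v/v isopropanol.
6. I will measure conversion at 2, 4, 8 and 24 hours, alongside free cells at identical biomass and ketone concentration. Unequal loadings would prevent me from judging entrapment itself.

The recipe is unoptimized and rests on one strain with little replication. I will therefore commit the remaining ketone only after seeing which beads lead and checking the alcohol's enantiomeric excess.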